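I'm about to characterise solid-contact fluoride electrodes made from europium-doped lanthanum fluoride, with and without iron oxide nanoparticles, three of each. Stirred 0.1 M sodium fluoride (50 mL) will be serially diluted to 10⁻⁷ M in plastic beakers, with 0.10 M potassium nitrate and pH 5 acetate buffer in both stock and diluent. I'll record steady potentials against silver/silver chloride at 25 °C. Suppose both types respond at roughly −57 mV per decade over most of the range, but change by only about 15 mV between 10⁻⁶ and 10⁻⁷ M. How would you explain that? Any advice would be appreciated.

The flattening comes at about 10⁻⁶ M, just where lanthanum fluoride electrodes normally approach their detection limit. A 15 mV step corresponds to only a 1.8-fold change in sensed fluoride, which is what a background equivalent to roughly 1 μM would give.

Could pH be responsible? At pH 5, hydroxide is about 10⁻⁹ M, a hundredth of your lowest standard, so its interference is negligible. With a pKa near 3.2, HF accounts for only 1–2% of the fluoride. Since stock and diluent share the buffer, that fraction stays constant and shifts the intercept by less than 1 mV without bending the curve.

You would therefore be seeing the ordinary low-concentration floor, set by slight membrane dissolution together with trace fluoride from reagents or carryover. Its appearance in both types suggests that the nanoparticles make little difference to it. Fit the near-Nernstian slope from about 10⁻⁵ to 10⁻¹ M, and report each electrode's detection limit, roughly 10⁻⁶ M, from the intersection of the extrapolated linear and flat portions.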